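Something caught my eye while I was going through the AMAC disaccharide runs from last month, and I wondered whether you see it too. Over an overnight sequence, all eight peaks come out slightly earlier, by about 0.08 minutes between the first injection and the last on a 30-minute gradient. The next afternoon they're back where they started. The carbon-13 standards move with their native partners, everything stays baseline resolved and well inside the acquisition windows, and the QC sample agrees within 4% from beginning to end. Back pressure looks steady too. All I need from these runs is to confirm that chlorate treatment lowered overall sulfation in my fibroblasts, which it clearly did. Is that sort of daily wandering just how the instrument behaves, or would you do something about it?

That's normal instrument behavior, and I wouldn't change anything. A shift of 0.08 minutes is about five seconds on a 30-minute gradient, and because it resets each day, it most likely reflects the lab's daily temperature cycle acting slightly on the column or solvents.

It doesn't affect your result. The carbon-13 standards move with their native partners, so peak assignments and ratios hold, and resolved peaks well inside their windows are being fully integrated. QC agreement within 4% confirms that quantitation stayed stable through the night.

I'd only revisit it if the shift began accumulating from day to day, peaks approached the window edges, or the QC fell outside your usual limits. Go ahead and write up the chlorate result. Total sulfates per 100 disaccharides, shown alongside the unsulfated fraction, will make the point clearly.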